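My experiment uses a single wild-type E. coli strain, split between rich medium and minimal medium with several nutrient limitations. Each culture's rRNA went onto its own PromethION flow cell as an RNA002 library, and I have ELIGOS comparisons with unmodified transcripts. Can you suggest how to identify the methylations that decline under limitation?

Let the identically processed rich-medium culture define which individual sites you can see. Count a missing call as a candidate decline only if that reference has it and coverage is good, then verify that errors fall towards the transcript's rate. Otherwise, record it as undetermined.

Counting every blank exaggerates losses, while excluding whole chemical classes hides them. Your workflow normally misses m6A1618, m4Cm1402 and the three m5C positions but detects m6A2030, whose disappearance would suggest less methylation by RlmJ. Experience elsewhere is mixed, so test those expectations in your reference first.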